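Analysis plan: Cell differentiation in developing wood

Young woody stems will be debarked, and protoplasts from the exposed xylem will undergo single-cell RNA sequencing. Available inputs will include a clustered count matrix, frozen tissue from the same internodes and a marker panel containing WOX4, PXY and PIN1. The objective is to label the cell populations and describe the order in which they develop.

Direction will be assigned only after the endpoints are identified. Debarking removes most initials, allowing ray parenchyma to rank highest for cambial markers and be mistaken for the origin. Hybridization signal near the cambium will not count as confirmation, because rays pass through that region.

1. We will sequence laser-microdissected rays, vessels and fibers in triplicate, collecting rays from the centers of tangential sections to limit fiber contamination.

2. Endpoint labels will require agreement between whole-transcriptome correlation and overlap of upregulated genes, defined by adjusted P below 0.05 and at least twofold enrichment.

3. We will verify photosynthesis, expansin and secondary-wall programs in rays, vessels and fibers, respectively. ANT and PEAR1 will indicate whether initials and phloem were retained.

4. Ray and fusiform origins will be sought separately by tracing endpoint genes backward, then checked against meristem gene sets and serial tangential sections.

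Because laboratories report mixed results, the marker-rich cluster's identity will be tested in our material. Unresolved clusters will receive no arrows, and trajectories will be reported as hypotheses.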